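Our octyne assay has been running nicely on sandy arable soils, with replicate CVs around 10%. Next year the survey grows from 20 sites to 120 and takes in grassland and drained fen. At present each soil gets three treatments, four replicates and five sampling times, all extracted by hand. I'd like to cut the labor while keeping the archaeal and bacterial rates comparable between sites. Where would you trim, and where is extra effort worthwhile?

I'd trim the sampling times first, then the replicates, and spend some of the savings validating the assay on the new soils.

1. Pilot the full design on six to eight grassland and fen soils spanning your pH and organic matter range. Octyne generally works well in soil, but organic soils may sorb it, so compare your usual dose, typically about 4 µM aqueous, with half, double and quadruple that. Look for a plateau in inhibition, since too much also affects archaea. Bacteria that escape inhibition get counted as archaea, which can mimic a site difference even with tight replicates. To check, keep extra pilot bottles for two weeks, renewing the octyne, and measure bacterial amoA at the start and end. If it rises along with nitrate under octyne, retest a higher dose or report that soil type's rate as octyne-resistant rather than archaeal.

2. Drop to three sampling times within the linear period, for example 2, 24 and 48 hours. Start and end points alone will do for soil types that prove reliably linear. Avoid extending routine incubations for slow soils, because growth changes the split.

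3. Use three replicates of sieved, well mixed soil. At your CV, the standard error only rises from 5% to about 6%. Keep four where the pilot is noisy or the bacterial share is small, since that rate is a difference and carries both errors.

4. Keep all three treatments, but sample the acetylene control only at the start and end. It matters most in fen soil, where heterotrophic nitrification and nitrate consumption are likelier.

That takes you from 60 extractions per soil to 24, or 18 with endpoints only. A bottle-top dispenser, batch centrifugation and microplate measurement of nitrite plus nitrate will save more. Repeatedly sampled slurries are quicker still if potential rates suffice, but they won't be directly comparable with whole-soil rates.

Put the extra effort into consistent temperature, ammonium supply, storage time and preincubation. Set moisture as a fraction of water holding capacity, and measure bulk density so you can compare peat and sand by volume as well as mass. Mix land uses within batches and include a reference soil in each.

Check background nitrate in the fen soils early. It can be high enough to hide a small increase, in which case those sites may need a 15N tracer.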